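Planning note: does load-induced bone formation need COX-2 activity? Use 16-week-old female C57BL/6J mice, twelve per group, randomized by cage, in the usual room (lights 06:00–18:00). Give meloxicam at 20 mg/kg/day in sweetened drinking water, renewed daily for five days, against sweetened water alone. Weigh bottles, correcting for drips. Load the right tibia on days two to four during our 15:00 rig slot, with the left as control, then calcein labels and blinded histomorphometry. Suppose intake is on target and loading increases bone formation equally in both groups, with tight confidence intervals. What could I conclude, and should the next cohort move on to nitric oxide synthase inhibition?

Bottle weights establish how much meloxicam a cage consumes in a day. The prostaglandin response to loading, however, begins within minutes and develops over the following hours, so what matters is inhibition around each session. Would there be enough drug present at 15:00?

Mice drink mostly in the dark, and that slot falls nine hours after the lights come on. Meloxicam is cleared much faster in mice than in people, with a half-life on the order of a few hours or less. Loading therefore probably occurs near the daily trough, and substantial drinking may not resume for another three hours. The dose is generous and sweetening may encourage daytime sipping, so inhibition could persist, but nothing measured here establishes that it does.

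Do other explanations for a null deserve as much weight? On-target intake, corrected for drips, rules out general refusal of the water. Increased formation relative to the left tibia shows that loading worked, and blinding limits scoring bias. Tight intervals, provided they reflect randomization by cage, argue against a large effect hidden by noise. Yet an inhibitor that had worn off before every session could give an equally precise null.

The supportable conclusion would thus be that this drinking-water regimen did not appreciably reduce the response to afternoon loading. It would not show that COX-2 activity is dispensable, and moving to nitric oxide synthase on that basis risks abandoning a pathway that was never adequately blocked.

I would keep the rig slot and replace the medicated water with a meloxicam injection about an hour before each session, against injected vehicle, ideally starting with this cohort. In a few satellite mice, confirm suppression of COX-2-dependent PGE2 production in blood drawn at loading time and a few hours later. If suppression is inadequate, adjust the dosing before running the main groups. If it is strong and bone formation still rises equally, a substantial COX-2 requirement becomes unlikely in this model, and nitric oxide synthase inhibition is then a reasonable next step.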